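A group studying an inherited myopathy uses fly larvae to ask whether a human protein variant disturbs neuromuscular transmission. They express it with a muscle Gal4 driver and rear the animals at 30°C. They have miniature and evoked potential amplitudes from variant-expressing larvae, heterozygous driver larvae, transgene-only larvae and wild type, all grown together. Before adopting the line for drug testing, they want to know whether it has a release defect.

**Question 1. Which comparisons reveal the variant's effect?**

Begin by calculating each junction's quantal content as mean evoked amplitude divided by mean miniature amplitude. Compare the driver larvae with wild type to establish the starting point. In warm-reared animals, a muscle driver can make miniatures roughly a third smaller while release rises by around half, leaving evoked responses deceptively normal. Then test the variant against the driver larvae, since a comparison with wild type would mix the two effects. Separately, compare transgene-only larvae with wild type to detect leak or insertion effects.

**Question 2. If quantal content were below the driver value but equal to wild type, should the group dismiss the line?**

No. The driver larvae may already be compensating, and losing that response can bring quantal content back to the wild-type value. Insisting on a difference from both would hide the defect.

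Divide the variant's quantal size and content by the driver values to obtain m and q. If m falls, q near 1/m indicates full compensation, q between 1 and 1/m indicates partial compensation, and q at or below 1 indicates no additional compensation. If m stays near 1 while q falls, both lost compensation and reduced baseline release are possible.

**Question 3. What must happen before they claim a homeostatic defect?**

They should repeat all groups at 25°C, because heat together with impaired receptors can defeat compensation. Cooling weakens Gal4, so they must confirm that the variant is still adequately expressed. They should also show that a comparable receptor impairment is compensated under their conditions, and check input resistance and bouton number, which can fall with heat. The evidence for these effects comes from one laboratory, so their own controls must establish the driver offset and the temperature limit.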